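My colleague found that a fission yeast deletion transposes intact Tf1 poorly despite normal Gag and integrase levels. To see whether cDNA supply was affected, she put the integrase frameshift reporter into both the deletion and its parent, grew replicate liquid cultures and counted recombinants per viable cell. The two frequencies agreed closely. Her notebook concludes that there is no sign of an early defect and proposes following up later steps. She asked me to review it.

Both hosts carried the frameshift element in the recombination assay, so neither had integrase protein. That makes the comparison a matched one. A frameshift reference misleads when the host mutant carries intact integrase, because the protein raises recombination without catalysis and can conceal a loss elsewhere. That design needs a stable, catalytically dead reference. Here the deletion has no such advantage, and the parent with the frameshift is the proper baseline.

She can complete the analysis in the ordinary way.

1. Calculate recombinants per viable cell for each culture. This keeps differences in growth or survival from being read as differences in recombination.

2. Divide the deletion's mean by the parent's mean. The expected ratio is one if the deletion leaves this route unaffected. No allowance for integrase protein belongs in the calculation.

3. Report an uncertainty interval from the independent cultures. Its width shows how large a reduction could have escaped notice.

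4. Present the Gag and integrase measurements from the intact element beside that ratio. They address expression separately, which matters because recombination can look adequate even when protein is low.

5. Compare mature cDNA in the two hosts by DNA blot. Tf1 makes cDNA without integrase, so her existing strains are suitable. The blot measures total cDNA and will not establish delivery to the nucleus.

6. Proceed to the later steps with the intact element, since that is where the transposition defect appears.

Her reading stands as written. Poor transposition, normal protein and unchanged recombination in matched strains make this deletion a reasonable late-step candidate. They do not prove that the missing host protein participates directly in integration, and a modest change in nuclear cDNA could go undetected if recombination is not proportional to it. Her notebook claims neither, and she has no need to repeat the assay with a different control.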